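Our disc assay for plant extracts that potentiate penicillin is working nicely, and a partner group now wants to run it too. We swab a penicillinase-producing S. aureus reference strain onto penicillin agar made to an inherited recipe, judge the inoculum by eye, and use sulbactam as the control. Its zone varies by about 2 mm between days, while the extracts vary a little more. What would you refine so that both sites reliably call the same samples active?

I'd standardise the inoculum first, since judging by eye transfers poorly between labs. Adjust fresh colonies to 0.5 McFarland with a photometer and swab within 15 minutes.

Then turn the recipe into a shared protocol specifying the agar brand, penicillin concentration and a 4 mm depth. Too little penicillin may hide weak extracts even when sulbactam looks fine, so before fixing the level, try a borderline extract at higher ones that still allow an even lawn. Add fresh penicillin at 45 to 50 °C, use plates within a day, and incubate for 18 hours at 35 °C. Share the same frozen strain stock and fix the extract mass per disc.

Your 2 mm sulbactam variation is normal, so use those records to set an acceptance range. Include solvent discs and penicillin-free plates, and agree a cutoff, such as zones at least 5 mm larger with penicillin in two of three runs. Finally, exchange ten blinded extracts, including borderline ones, and compare calls.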